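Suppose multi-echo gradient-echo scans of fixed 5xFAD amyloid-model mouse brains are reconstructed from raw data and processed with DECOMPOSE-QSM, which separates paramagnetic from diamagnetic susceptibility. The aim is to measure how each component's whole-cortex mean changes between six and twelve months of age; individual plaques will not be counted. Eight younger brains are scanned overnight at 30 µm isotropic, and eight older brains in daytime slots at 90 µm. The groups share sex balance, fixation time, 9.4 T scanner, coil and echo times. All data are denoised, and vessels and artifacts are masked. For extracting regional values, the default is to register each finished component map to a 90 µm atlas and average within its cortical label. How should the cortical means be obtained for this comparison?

The comparison requires that identical tissue give the same component means under either protocol. Sex balance, fixation time, field, coil and echo times are matched, but voxel size and scan slot both coincide with age.

Registration and averaging are approximately linear, so for an ordinary linear quantity, resampling to 90 µm would largely preserve a whole-cortex mean. Since plaques are not being counted, the default initially looks adequate.

However, voxel size also determines what the decomposition is given to fit. DECOMPOSE fits a nonlinear model to each voxel's multi-echo signal, using magnitude decay and phase-derived susceptibility. One 90 µm voxel contains 27 voxels of 30 µm. Iron and diamagnetic material that occupy separate fine voxels can share a coarse one, where their phase effects partly cancel and their field variation becomes additional decay. The model is meant to separate mixed sources, but only under approximations that need not hold equally at both scales. Both component means can therefore shift even if net susceptibility is unchanged. Averaging finished maps retains any such shift, which would be indistinguishable from an age effect.

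Resolution must consequently be matched before fitting. The raw data allow this, because cropping k-space combines the complex signals much as a coarser acquisition would. Denoising and masking also depend on scale: the former can remove fine structure, and the latter excludes small vessels at 30 µm that escape detection at 90 µm. Both belong after the cropping.

Cropping does not guarantee equal noise, and a fit with sign-constrained components can turn noise into bias, so this remains a risk. Long overnight scans may also warm the specimen. Paramagnetic susceptibility varies by about 0.3% per kelvin, so a few degrees would contribute roughly 1% directly, which matters only for a similarly small age effect.

The cortical means should therefore be obtained by cropping each younger brain's complex k-space, at every echo, to the 90 µm acquisition's extent, with matching filtering. Compare cortical signal-to-noise ratios at that stage and, if they differ materially, add complex noise to the cleaner data. Then run all sixteen brains through identical denoising, masking, QSM and DECOMPOSE steps, and only afterwards register to the atlas and average within the cortical label.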